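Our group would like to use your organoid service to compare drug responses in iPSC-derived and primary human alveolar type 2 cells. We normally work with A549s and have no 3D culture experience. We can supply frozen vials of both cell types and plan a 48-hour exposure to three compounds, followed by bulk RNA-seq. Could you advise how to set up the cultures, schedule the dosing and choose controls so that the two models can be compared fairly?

We'd grow both as feeder-free Matrigel organoids, so fibroblast RNA can't confound the comparison. Allow three to four weeks for recovery, as they grow much more slowly than A549s.

- Seed about 400 cells/µL in 25 µL droplets, expand each in its preferred medium, and confirm SFTPC expression.
- Stagger replating to match confluence at dosing, allowing roughly three weeks for primary cells and one for iPSC-derived cells.
- Switch both to one medium for four days before dosing, piloting it first. In CK+DCI, primary cells may need fibroblasts, sorted out before extraction. Keep iPSC-derived cells feeder-free regardless, as fibroblasts can lower their SFTPC.
- Pilot a dose range, choose shared concentrations retaining over 80% viability, and refresh at 24 hours.
- Include matched vehicle (at most 0.1% DMSO) and a positive control, ideally using three donors and three iPSC lines.

Extract and sequence everything together, comparing each model's change from its own vehicle. Please send passage numbers, spare vials and your compounds' targets, since medium components can mask responses.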